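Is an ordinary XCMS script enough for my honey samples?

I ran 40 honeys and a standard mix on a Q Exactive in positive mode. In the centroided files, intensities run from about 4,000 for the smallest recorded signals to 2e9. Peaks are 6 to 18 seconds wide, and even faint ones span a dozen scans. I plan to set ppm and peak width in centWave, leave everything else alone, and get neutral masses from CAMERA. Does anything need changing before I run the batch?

Your plan is reasonable, and you can run it as it stands.

The default that sometimes spoils this workflow is `prefilter = c(3, 100)`, which retains a mass trace only if three scans reach an intensity of 100. Where files contain small intensity values, as centroided TripleTOF files can, it may remove most adducts and fragments while leaving the stronger protonated ions. CAMERA then has no pairs from which to work out masses.

That threshold is absolute, however, and your smallest signals are forty times higher. Your faint peaks also last well over three scans. They all pass, so disabling the prefilter has no weak companions to rescue.

Go through the normal sequence:

1. Pick peaks with `CentWaveParam(ppm = 5, peakwidth = c(5, 20))`, assuming 5 ppm covers the scan-to-scan mass scatter of your standards.
2. Align retention times and match features across the honeys as usual.
3. In CAMERA, group co-eluting features with `groupFWHM`, mark isotopes with `findIsotopes`, refine with `groupCorr`, and run `findAdducts` in positive mode.
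4. Check that the standards receive their correct neutral masses. For any failure, see whether a companion was detected, whether it landed in the same group, and whether the adduct rules include it. If `groupCorr` separated a real pair, lower its cutoff.
5. Overlay extracted ion chromatograms for assignments you intend to report, because neighboring compounds can imitate a parent and its water loss. Look into unusually large mass errors as well.
6. Carry unannotated features forward as tentative [M+H]+ candidates.

Some compounds produce only one observable ion, so expect a few standards to go without a mass even when peak picking has worked properly. Revisit the intensity threshold if you move this script to another instrument or change centroiding software.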